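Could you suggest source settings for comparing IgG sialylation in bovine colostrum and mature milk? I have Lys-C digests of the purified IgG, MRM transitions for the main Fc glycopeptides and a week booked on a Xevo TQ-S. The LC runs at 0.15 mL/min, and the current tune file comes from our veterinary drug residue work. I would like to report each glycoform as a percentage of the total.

Most people would first lower the cone voltage and source offset to protect the sugars, leaving heat and gas alone. On a TQ-S, however, sialic acid can be lost during spraying and drying, and neither voltage may affect that loss. Your percentages would look stable while understating sialylation.

Measure the damage directly. Choose a sialylated glycopeptide that is chromatographically resolved from its native counterpart with one fewer sialic acid. At the parent's retention time, integrate the parent (P) and the smaller form (D), and calculate F = D/(D + P).

Next, run a factorial design in desolvation temperature, desolvation gas flow and capillary voltage, replicating a center point of 400 °C, 400 L/h and 3 kV. Expect heat and gas to matter most. Model F and parent area, and take the lowest F that leaves enough signal for your weakest digest. Screen cone and offset too, and tune them for sensitivity if F ignores them.

This advice rests on one instrument model and one peptide backbone, so let F decide for your bovine peptides.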